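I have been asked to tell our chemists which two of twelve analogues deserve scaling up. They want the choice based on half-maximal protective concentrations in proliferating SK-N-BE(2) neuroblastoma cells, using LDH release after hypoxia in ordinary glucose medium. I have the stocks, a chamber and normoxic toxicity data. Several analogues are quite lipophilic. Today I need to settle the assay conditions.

Normally I would measure potency without serum to avoid drug binding, but here that could erase the injury and leave me ranking curves fitted to noise. Resting cells seem to spend little enough on translation to survive on glycolysis.

So I will keep 10% serum during growth and in the dosing medium, pregassed for about 15 hours with 95% N₂/5% CO₂. Binding means I must label the potencies as nominal.

I cannot assume our cells match the one line behind this idea. Findings vary, and less serum means more hypoxic death in some non-neuronal cancers' cell lines. I will first try both media under both atmospheres for one, two and three days, looking for substantial but partial damage.

For each dose, I will calculate 100 × (sample − blank)/(maximum − blank) from matching cell-free and Triton-lysed wells, then fit rescue between the hypoxic and normoxic vehicle values.

Cycloheximide at 5 µg/mL should protect, and so might any analogue that slows translation. I will measure protein synthesis with the leaders before recommending them, so the chemists know what they are optimising.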